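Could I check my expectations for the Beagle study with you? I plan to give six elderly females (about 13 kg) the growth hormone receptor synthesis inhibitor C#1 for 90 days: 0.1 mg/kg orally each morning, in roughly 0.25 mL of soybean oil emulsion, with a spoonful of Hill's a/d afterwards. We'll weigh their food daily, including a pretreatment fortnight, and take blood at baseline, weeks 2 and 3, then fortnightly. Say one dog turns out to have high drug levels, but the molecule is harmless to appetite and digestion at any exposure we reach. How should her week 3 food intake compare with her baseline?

If the molecule is harmless to appetite and digestion at any exposure you reach, her high drug levels give us no reason to expect a change. That leaves the other things that start on the first day of dosing, which are the emulsion and the spoonful of a/d.

The oil makes me pause, because fat can loosen stools or put a dog off her food, and in a comparison with her own baseline that would look like drug toxicity. But she is getting only 0.25 mL, or about 0.02 mL/kg. Even if it were pure oil, that would be roughly 0.23 g of fat and 2 kcal. An elderly 13 kg Beagle eats roughly 600 to 800 kcal a day, including perhaps 20 to 30 g of fat, so you are adding about 1% to her usual fat intake. It would take a far larger volume to upset her digestion or fill her up, and soybean oil is an ordinary dog food ingredient. Nor do her high drug levels mean she has had more vehicle, since she gets the same small volume as the others.

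The a/d contributes roughly 5 to 20 kcal, depending on the spoon. Even if she compensated completely, that would displace only a few grams of dry food, which is within normal daily variation.

Your pretreatment fortnight will show how much she fluctuates, so I would compare her week 3 average with that baseline average. Any single day could be a little high or low, but nothing here should produce a sustained fall.

Her week 3 food intake should be essentially the same as her baseline.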